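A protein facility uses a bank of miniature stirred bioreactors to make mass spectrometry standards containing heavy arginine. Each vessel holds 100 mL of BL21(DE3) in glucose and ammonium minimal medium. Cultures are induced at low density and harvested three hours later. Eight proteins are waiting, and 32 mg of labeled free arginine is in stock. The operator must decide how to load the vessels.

Most operators would give each vessel 4 mg, since 40 mg/L covers the calculated biomass demand and arginine inhibits its own synthesis. Expect weak labeling from that choice. Whatever the vessel or detector, incorporation in these cells is sigmoidal in dose, remaining low to about 40 mg/L and topping 85% at 80–120 mg/L. Instead, run four vessels with 8 mg each, added 30 minutes before induction, and buy more label for the rest. Because experience varies between laboratories, compare heavy and light peptide signals from one vessel before committing the others.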